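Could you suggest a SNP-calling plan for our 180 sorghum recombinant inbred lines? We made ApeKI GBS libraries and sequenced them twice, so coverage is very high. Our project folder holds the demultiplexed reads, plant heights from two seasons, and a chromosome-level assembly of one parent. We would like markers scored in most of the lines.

Align the trimmed reads to the parental assembly with Bowtie 2, call SNPs with GATK, and filter on mapping quality, depth and missingness as usual.

High coverage would concern me if you had to build a reference from the tags themselves. There, cstacks can silently lose shared loci, which is a reason to merge pooled, sample-labelled consensuses with `ustacks -m 1`. Your assembly already gives every line common coordinates, so there is no catalog merge in which to lose tags, and no tag reference to clear of duplicate alleles.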